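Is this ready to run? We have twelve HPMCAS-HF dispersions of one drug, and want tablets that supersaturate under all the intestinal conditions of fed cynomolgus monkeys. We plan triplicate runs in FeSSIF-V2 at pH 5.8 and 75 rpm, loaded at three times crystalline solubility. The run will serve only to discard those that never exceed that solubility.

Best answer: You are judging every candidate at one setting, which can flatter whichever ones it suits. Fungal glutathione transferases screened only with glutathione are misjudged like this, since it speeds some and silences others. With HF, good release at pH 5.8 can conceal poor release and crystallization at 5.0–5.5, within the fed monkey's range, and probably lower, later exposure.

That may well happen to some of yours, but it misleads only if you treat a pass as a prediction. You are acting on failures alone. A tablet that fails at 5.8 has already missed your requirement, whatever it does elsewhere. Run the screen as written, and discard those that never supersaturate.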